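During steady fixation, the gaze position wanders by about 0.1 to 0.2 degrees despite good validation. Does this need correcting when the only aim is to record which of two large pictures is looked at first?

No, it doesn't need correcting. Wander of 0.1 to 0.2 degrees is normal, reflecting the eye's own drift and microsaccades plus a little tracker noise. It is far too small to move gaze from one large picture to the other.

Draw an area of interest around each picture with a margin of 0.5 to 1 degree, leaving a neutral gap of at least 2 to 3 degrees between the areas. Start each trial with gaze on a central cross, and count the first look as the first entry lasting about 100 ms or more. Exclude trials where gaze is already on a picture at onset or leaves the centre within about 80 ms, since those looks weren't driven by the pictures.

Do counterbalance which side each picture appears on, because many people tend to look left first whatever is shown. With that in place, you can go ahead and collect.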